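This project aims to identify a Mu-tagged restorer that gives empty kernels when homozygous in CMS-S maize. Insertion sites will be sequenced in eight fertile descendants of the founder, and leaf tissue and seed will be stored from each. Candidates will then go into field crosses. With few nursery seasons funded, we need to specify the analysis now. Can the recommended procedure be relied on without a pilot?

Insertions will be ranked by the number of carriers, and a single absence will not exclude one. The causal insertion sometimes escapes detection in a fertile relative, so demanding eight of eight risks losing it. Perfect matches will be tested first, followed by near misses.

Negatives will be retested by PCR with controls. Confirmed fertile noncarriers will be crossed to a CMS-S carrier. Normal kernels will be read as a different restorer and will not count against the candidate. About half empty kernels will indicate the same locus, prompting a search for a linked gene or another lesion. Recombinants will separate linked candidates. Confirmation will require independent alleles that restore fertility and fail to complement the kernel defect.

The retesting, crosses and confirmation rest on standard genetics and need no pilot. The numerical allowance is less certain. Three of four is workable, but no best cut-off is established for eight plants, nor is the frequency of true noncarriers. We will proceed without a pilot, retain the full ranking, and check our own exceptions as they arise.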